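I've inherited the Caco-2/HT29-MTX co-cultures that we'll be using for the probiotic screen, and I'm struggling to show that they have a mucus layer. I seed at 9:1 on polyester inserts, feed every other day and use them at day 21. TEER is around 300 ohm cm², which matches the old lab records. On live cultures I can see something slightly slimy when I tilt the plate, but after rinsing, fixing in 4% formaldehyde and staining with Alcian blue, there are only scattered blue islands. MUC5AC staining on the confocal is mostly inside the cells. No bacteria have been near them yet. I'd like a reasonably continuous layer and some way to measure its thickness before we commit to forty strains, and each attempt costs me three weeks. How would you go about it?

My best bet is that you have mucus and are losing it during processing. Rinsing strips the loose gel, and aqueous formaldehyde preserves the remainder poorly, leaving mainly intracellular MUC5AC. Coverage may also be patchy, because HT29-MTX cells grow in islands at 9:1. You can test both in one round.

1. Measure it live, using any mature inserts you have now. Label the cells with calcein AM, gently add 1 µm fluorescent beads in another colour, and let them settle for 30 to 60 minutes. Take confocal z-stacks, ideally with a water objective, at five or more preset positions. The gap between cells and beads estimates thickness, and the fraction of positions with a gap gives coverage.

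2. Check that the gap is mucus. It should be absent on Caco-2 alone and shrink after about an hour in 10 mM N-acetylcysteine at neutral pH, followed by washing.

3. Fix a sister insert without rinsing, using Carnoy's or methacarn. Cut the membrane out and use glass, since chloroform attacks the housing. Go straight to absolute alcohol, embed in paraffin and stain sections with Alcian blue/PAS. Expect shrinkage, so trust the live thickness.

4. Seed 9:1, 3:1 and 1:1 now, plus both monocultures, with at least three inserts per readout. Feed down the wall and leave a little apical medium behind. Expect lower TEER with more HT29-MTX.

5. Put a duplicate plate on a rocker from confluence, with just enough apical medium to wet the surface, as this encourages mucus production.

If the live layer is continuous at 9:1, keep your cultures as they are. Otherwise, take the lowest HT29-MTX fraction that gives good coverage. Should even the monoculture make little, thaw an early vial, preferably of the E12 subclone. If only the mixtures stay patchy, HT29-MTX alone is a reasonable model for an adhesion screen.

Before committing forty strains, repeat the bead measurement after a mock assay, because those washes can strip the layer too.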